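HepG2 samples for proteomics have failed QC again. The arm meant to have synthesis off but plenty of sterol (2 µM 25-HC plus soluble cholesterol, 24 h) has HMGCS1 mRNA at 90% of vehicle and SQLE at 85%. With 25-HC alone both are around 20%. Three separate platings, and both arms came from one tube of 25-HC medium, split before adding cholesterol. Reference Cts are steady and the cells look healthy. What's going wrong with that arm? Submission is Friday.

Most likely the soluble cholesterol is cancelling the 25-HC effect. Although you would expect extra repression, adding it can restore SREBP-2 target transcripts, so another identical plating is unlikely to help. Your shared tube clears the 25-HC stock. The mechanism is uncertain, but a cyclodextrin carrier is one candidate. It can bind 25-HC and keep it from the cells, and if underloaded it also extracts their cholesterol.

Check the bottle and calculation today. The powder is usually only about 4% cholesterol, so 10 µg/mL cholesterol needs roughly 250 µg/mL of complex, and dosing by powder weight leaves you 25-fold short. Underdosing alone would not undo the 25-HC effect, though, so also ask whether the stock went cloudy and was then filtered or spun, leaving mostly carrier, or whether plain cyclodextrin was used by mistake.

For Friday, I would drop the cyclodextrin and use 2 µM 25-HC plus 10 µg/mL ordinary cholesterol from ethanol, essentially the classic SREBP-suppressing condition. Dissolve it at 5 mg/mL with warming, mix it quickly into warm medium, and match ethanol across all arms. LDL at about 50 µg protein/mL is another option and is better for loading cells, but adds apolipoproteins to your proteomics. Either needs the same qPCR check, since the carrier may not be the cause.

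Alongside that, run small wells of vehicle, 25-HC, and old and freshly made complex, each with and without 25-HC. An overnight treatment is enough for qPCR. If only the old complex blunts 25-HC, that stock was bad. If both do, remaking it won't help, so change the formulation or dose.

Start the full-size replacement dishes now, with fresh matching control arms, rather than waiting for that test. At 24 hours, wash well, take a little for RNA and snap-freeze the pellets. Submit if both transcripts are around 20% of vehicle or lower, ideally with a cholesterol assay confirming loading, since 25-HC alone would pass the qPCR. If it still fails, ask to delay the whole set or submit without that arm. The existing samples do not represent the intended condition.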